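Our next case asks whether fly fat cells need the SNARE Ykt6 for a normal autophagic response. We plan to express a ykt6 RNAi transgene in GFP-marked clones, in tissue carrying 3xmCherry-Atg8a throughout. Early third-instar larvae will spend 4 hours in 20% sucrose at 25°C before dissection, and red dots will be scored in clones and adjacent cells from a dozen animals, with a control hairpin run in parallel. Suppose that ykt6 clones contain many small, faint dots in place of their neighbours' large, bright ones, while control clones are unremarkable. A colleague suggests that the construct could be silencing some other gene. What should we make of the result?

Let's first ask what else our materials do. Sucrose deprives larvae of amino acids, as intended, and neighbouring cells share that treatment and the dissection. GFP, Gal4 and hairpin expression could burden cells, but our control clones look normal. The mCherry tag survives in acidic compartments, so large, bright dots are mainly autolysosomes, while small, faint ones fit autophagosomes that have not fused.

Now we take our colleague's point. A control hairpin cannot exclude silencing specific to the ykt6 sequence. However, an unintended target would have to be knocked down substantially and also happen to disrupt this stage of autophagy. That is possible, but considerably less likely than loss of the intended SNARE, since a membrane fusion defect predicts just this pattern.

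We should therefore read the result as good evidence that fat cells need Ykt6, cell-autonomously, for a normal autophagic response. Atg8a structures still form, but apparently fail to mature into normal autolysosomes. A non-overlapping hairpin or an RNAi-resistant rescue would settle the gene assignment, and a lysosomal marker would test whether fusion itself is the blocked step.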